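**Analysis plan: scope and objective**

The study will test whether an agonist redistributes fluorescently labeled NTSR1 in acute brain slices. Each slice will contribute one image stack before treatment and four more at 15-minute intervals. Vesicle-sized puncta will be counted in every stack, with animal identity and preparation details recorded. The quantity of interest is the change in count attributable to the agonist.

Puncta counts arise from internalization during imaging together with whatever occurred beforehand. Because slicing probably releases endogenous ligand, conventionally recovered tissue can begin with elevated counts and a depleted surface pool. Baseline subtraction alone is inadequate, since it cannot restore the response those receptors would have given.

The primary analysis will therefore use slices recovered and held in 1 μM SR48692, with this reversible antagonist withdrawn only on transfer to the imaging chamber. A drug-free baseline will precede 10 μM PD149163, a concentration that remains effective despite carryover.

For each slice, we will calculate Δ(t) = count(t) − count(0), then average by condition within each animal. Nonzero baselines are expected and will not justify exclusion. Agonist values will be contrasted with untreated and continuous-antagonist controls, whose Δ should be near zero or slightly negative. Divergence is anticipated at 15–30 minutes.

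As support for pretreatment is limited and qualitative, a pilot will estimate its benefit against slices stimulated after conventional recovery. We will not estimate potency, onset kinetics or low-dose effects, which residual antagonist could distort.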